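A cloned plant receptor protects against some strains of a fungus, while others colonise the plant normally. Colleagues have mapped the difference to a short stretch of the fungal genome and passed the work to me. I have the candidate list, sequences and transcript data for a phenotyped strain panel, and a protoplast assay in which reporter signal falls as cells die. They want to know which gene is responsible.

My instinct is to express each candidate with the receptor and watch for death. But that assumes the mapped gene is the trigger, and a map only shows what varies. Every strain might make the trigger, with the colonisers also making a suppressor. That suppressor would do nothing visible unless I gave it a response to block, so I need both tests from the outset.

First, I'll find out whether a trigger is known, where it lies, and whether its presence, sequence or expression follows the phenotype. A validated trigger inside the interval that explains the panel would make suppression a low priority. One that colonisers express intact would make it a leading explanation. If none is known, I cannot discard candidates for failing to kill.

Second, I'll clone the trigger, wherever it lies, and alleles from both strain classes for every candidate with any protein or expression difference. Signal peptides come off if recognition is intracellular.

Third, I'll establish that receptor plus trigger kills protoplasts from the host itself, since another species may lack signalling partners. If the receptor kills unaided, I'll use less DNA.

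Fourth, I'll run receptor alone (B), receptor plus trigger (D), receptor plus each allele, and receptor plus trigger plus each allele (S) together. That last combination is the one I must not postpone. Trigger dose stays constant, a neutral construct replaces anything omitted, and receptor-free counterparts check toxicity and reporter effects.

Fifth, I'll compute (S − D)/(B − D) within each preparation. I'll call suppression if only the colonising allele rescues, even incompletely, and neither allele moves the baseline. I'll call recognition if only the blocked allele causes receptor-dependent death. Binding or phosphorylation won't settle it, since unrecognised variants can show both.

Last, I'll check the tested alleles against the panel, leaving other variants unclassified. Overexpression won't establish a mechanism, and I have little evidence on how common suppressors are, so the plate has to decide.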